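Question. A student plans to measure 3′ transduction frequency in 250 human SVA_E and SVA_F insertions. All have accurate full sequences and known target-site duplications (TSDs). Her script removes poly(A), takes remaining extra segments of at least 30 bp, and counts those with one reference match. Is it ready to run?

Model answer. No. It rejects candidates by threshold without inspecting them, and thresholds suited to ordinary positives systematically lose unusual ones. A soluble-protein score cutoff likewise discards real drug pockets in receptors, probably partly because simulated probes are spread among competing sites. Her losses will be short or repeatedly copied segments, so the frequency will be underestimated.

Genuine transductions can be about 9 bp, often only the source's TSD. She should drop the floor and confirm short segments against the sequence immediately following candidate sources' tails, labelling failures unresolved. For multiple matches, she should exclude probable transduced copies, recognised by a following poly(A) tail or a TSD pair shared with an SVA, and look for the origin among the remaining hits.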